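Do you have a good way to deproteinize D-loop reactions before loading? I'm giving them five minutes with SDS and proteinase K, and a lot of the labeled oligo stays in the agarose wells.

Five minutes is probably too short. I'd add SDS to 1% final, mix, then add proteinase K to 1 mg/mL and incubate for 20 minutes at 37 °C. Use a fresh enzyme aliquot. Avoid heating to speed things up, because D-loops can dissociate.

If label still sticks, look at your salts. Potassium precipitates dodecyl sulfate, especially in the cold, and calcium can too. Keep stopped samples off ice, add EDTA in slight excess over the divalent ions, and dilute or replace the KCl if you see cloudiness. The other likely cause is too much recombinase, which can gather DNA into large networks. Bring it back to about one monomer per three nucleotides of oligo.

One gel should sort this out. Split a reaction and digest for 5, 20 and 40 minutes, alongside controls lacking protein or plasmid. Wells that clear with time mean incomplete digestion. Signal stuck without protein points to precipitation or the DNA preps, while persistent signal needing both protein and plasmid suggests networks.

Run about 0.9% agarose in TAE, keeping the gel cool, and compare the D-loop band as well as the wells so you can choose the shortest digestion that works. Phenol-chloroform extraction after digestion is a last resort, since any DNA still bound to protein is lost at the interface and can skew your yields.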